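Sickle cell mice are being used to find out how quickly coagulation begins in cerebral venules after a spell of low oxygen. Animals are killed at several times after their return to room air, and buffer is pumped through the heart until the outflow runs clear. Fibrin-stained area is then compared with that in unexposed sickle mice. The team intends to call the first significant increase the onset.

The clear outflow is the telling detail, because a flush that expels free blood cells should also expel free coagula.

Write the excess clot burden in life as M(t) + L(t), where M is mobile or loosely attached and L is lodged. Perfused sections measure approximately L(t). If M rises first, they stay near baseline while coagulation is under way. Neither extra mice nor subtracting perfused controls can recover the missing term.

Onset therefore requires observing M in intact circulation. Without heparin, administer green fluorescent fibrinogen (100 µL, 1.5 mg/mL, intravenously) 48 and 24 hours in advance, and 2% Evans blue (4 mL/kg, intraperitoneally) for plasma. Examine four to six thinned-skull fields by two-photon microscopy. Since M is fleeting, record for 15–45 minutes, starting soon after reoxygenation.

Score moving and stationary bright aggregates per animal. Their first excess over unexposed mice dates detectable onset in superficial cortex, while subsequent perfused staining dates L.

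This reasoning extends limited observations in malaria, so check it by looking for coagula visible in life but absent from the same brains' sections.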